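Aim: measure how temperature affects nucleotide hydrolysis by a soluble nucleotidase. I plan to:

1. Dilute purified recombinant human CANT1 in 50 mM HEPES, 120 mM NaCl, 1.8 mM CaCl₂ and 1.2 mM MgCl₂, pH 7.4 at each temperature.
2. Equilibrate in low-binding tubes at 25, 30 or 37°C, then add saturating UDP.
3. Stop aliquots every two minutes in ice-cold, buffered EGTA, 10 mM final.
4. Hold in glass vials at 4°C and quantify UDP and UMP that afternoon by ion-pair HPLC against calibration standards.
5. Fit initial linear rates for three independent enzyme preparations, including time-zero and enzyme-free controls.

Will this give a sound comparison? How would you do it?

Let's start with a UDP molecule entering the warm tube. CANT1 converts it to UMP and phosphate, and does not appreciably hydrolyse UMP further. With purified enzyme, there is little reason to expect loss to uridine, and measuring both nucleotides would reveal a falling total. Saturating substrate and initial linear rates limit the effects of depletion and product inhibition. Setting the pH at each temperature removes buffer drift, while low-binding tubes limit enzyme loss.

The stop deserves the closest look, because the enzyme travels into the vial with its substrate and may sit there for hours. EGTA binds calcium strongly but leaves much of the magnesium free, so an enzyme able to use either metal could keep making UMP. CANT1, however, depends on calcium, and magnesium is not an effective substitute. With 10 mM EGTA against at most 1.8 mM calcium near pH 7.4, free calcium should fall to roughly tens of nanomolar, far below what supports useful activity. Chelation releases protons, which could weaken EGTA's grip, but the stop solution is buffered. Cooling adds a further margin.

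While the samples wait, UDP could hydrolyse spontaneously, though this should be negligible over an afternoon at 4°C and neutral pH. The enzyme-free controls would expose that, and the time-zero samples would show contaminating UMP or turnover after stopping. Glass is unlikely to adsorb a meaningful share of these nucleotides at assay concentrations, or to release enough calcium to overwhelm the spare EGTA. On the column, UDP and UMP should separate readily by charge, and EGTA absorbs little near 260 nm. Calcium phosphate precipitation during the reaction is also unlikely while little product has accumulated.

I would go ahead as planned. I am fairly confident in the comparison, because the main risk, continued hydrolysis in the vial, is well controlled by removing the metal this enzyme needs.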